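An organ bath is meant to sustain an isolated muscle while its response to stretch is measured. With only salts, glucose and amino acids, mouse muscle signals for growth but shows no detectable gain in protein synthesis. Complete medium supports both, possibly by providing more nutrients.

B cells briefly deprived of serum also underperform: fewer switch to IgE antibody, despite continued stimulation, because they lose the serum's glucocorticoids. In each case the obvious requirement is met while a less visible one is not.

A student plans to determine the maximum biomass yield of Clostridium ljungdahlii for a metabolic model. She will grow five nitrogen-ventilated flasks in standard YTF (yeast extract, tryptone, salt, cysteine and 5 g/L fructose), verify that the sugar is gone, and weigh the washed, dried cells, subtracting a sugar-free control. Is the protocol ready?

It accounts for the fuel and takes everything else on trust. When another nutrient gives out first, activity can continue while construction stalls. Fructose consumption here resembles the muscle's signalling, and biomass its protein synthesis. All five flasks could agree on a yield far too low, and the model would inherit it.

The protocol needs one change, because standard YTF cannot meet this organism's need for iron. She should add 8 mg/L ammonium iron(II) sulfate hexahydrate, giving 20 µM, to all flasks, and expect an OD near 2 instead of 1.2, in half the time. Before accepting the weights, she should check that CO₂ production accelerates and then drops sharply as fructose runs out. A long plateau with sugar remaining would suggest that something is still limiting.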